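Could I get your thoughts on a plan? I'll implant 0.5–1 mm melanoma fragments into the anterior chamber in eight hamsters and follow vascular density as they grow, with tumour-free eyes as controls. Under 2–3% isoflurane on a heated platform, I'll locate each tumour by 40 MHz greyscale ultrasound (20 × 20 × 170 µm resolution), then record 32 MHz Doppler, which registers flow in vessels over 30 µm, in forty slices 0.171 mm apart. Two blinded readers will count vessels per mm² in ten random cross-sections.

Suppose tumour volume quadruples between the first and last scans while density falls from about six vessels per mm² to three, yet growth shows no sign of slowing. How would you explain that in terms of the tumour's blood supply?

Let me start with what is being counted. Six vessels per mm² puts neighbours roughly 400 µm apart, so blurring them together should be minor, even with a 170 µm slice. The 30 µm Doppler threshold matters much more. Capillaries and many new tumour vessels are roughly 5–20 µm across, with slow flow, and histology commonly gives tens to hundreds of microvessels per mm². You would be counting a small minority, mainly the feeding and draining vessels.

Would that cancel between scans? Only if the visible fraction stayed constant, and a tumour sprouting new vessels gives us no reason to assume so. A few feeders could serve an expanding capillary bed that you never see. Neither blinding nor tumour-free eyes would reveal that.

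Even the visible network hasn't shrunk. Half the density in four times the volume implies roughly twice the total vessel length, and those vessels could also widen and carry more blood. A poorly perfused core with a growing rim is possible too, so I'd compare centre and edge, and take tumours at early and late sizes for endothelial staining with an injected perfusion marker.

My leading explanation is that the tumour is outgrowing its larger vessels in number while remaining adequately supplied through fine vessels below your detection limit. Report a fall in Doppler-detectable vessel density, because you need the histology to say whether total vascular density fell at all.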